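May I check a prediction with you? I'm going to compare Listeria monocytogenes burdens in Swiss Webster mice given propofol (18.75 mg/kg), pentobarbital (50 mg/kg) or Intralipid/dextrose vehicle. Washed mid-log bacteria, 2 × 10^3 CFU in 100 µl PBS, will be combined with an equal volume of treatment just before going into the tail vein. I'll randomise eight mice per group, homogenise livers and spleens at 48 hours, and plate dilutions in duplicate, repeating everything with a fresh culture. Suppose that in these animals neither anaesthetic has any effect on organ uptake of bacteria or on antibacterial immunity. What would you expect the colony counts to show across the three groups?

The obvious expectation is that all three groups will have similar counts, because they get the same inoculum and, by your assumption, handle it in the same way.

What could undo that is the time the bacteria spend in the syringe with the drug, since killing there would give one group a smaller live dose. For a 25 g mouse, I make the mixed concentrations roughly 2 mg/ml propofol and 6 mg/ml pentobarbital. Those are well above blood levels, but would they kill much in a minute or so? Propofol stays mostly in the oil droplets, and its emulsion is a poor antibacterial that can even support growth over hours. Pentobarbital solution is alkaline, but it is diluted and partly buffered by the PBS, and Listeria tolerates brief moderate alkalinity well. Any ethanol or propylene glycol from the stock would be far below disinfectant strength. Nor is there time for the bacteria to multiply in the lipid. With mixing just before injection, the live doses should be effectively equal, and a small loss would disappear in the several-fold variation usual between outbred mice.

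So the straightforward prediction holds. At 48 hours you should find established infection in liver and spleen, with overlapping log CFU values for propofol, pentobarbital and vehicle in each organ. The fresh culture may shift all three groups up or down together, but no reproducible treatment difference should emerge.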